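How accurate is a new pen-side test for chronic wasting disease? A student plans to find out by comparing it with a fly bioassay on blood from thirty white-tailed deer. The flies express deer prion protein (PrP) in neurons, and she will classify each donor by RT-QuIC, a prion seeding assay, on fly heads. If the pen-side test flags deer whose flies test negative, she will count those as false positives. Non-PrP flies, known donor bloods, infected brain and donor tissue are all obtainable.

Question 1. What would her reference do to the accuracy estimate?

It would count correct detections as mistakes. When deer-PrP flies eat infected white-tailed deer blood, their climbing deteriorates faster and they die sooner, but their heads remain RT-QuIC negative. Infected deer would enter her uninfected group, making a good test look nonspecific.

Question 2. How should she run and read the flies?

She should use both fly lines, with buffer and known bloods matched for anticoagulant, fraction and storage. She adds 250 microlitres of blood, diluted 1:100 in buffered saline, to food holding third-instar larvae, then moves emerging adults to clean food at 25 °C.

For each treatment, she repeatedly taps down three groups of 15 age-matched, mated females. After a fixed delay she calculates (N + top − bottom)/(2N), with N the total and top and bottom the numbers in fixed zones. She records deaths three times weekly and applies a log-rank test.

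Coded controls come before unknowns, alongside 1:100 infected brain and head RT-QuIC at 40 days. Harm from infected blood in PrP flies alone, without seeding, means she proceeds with climbing and survival. If that blood also seeds, she needs more donors before trusting RT-QuIC. She troubleshoots if it does neither, brain fails, uninfected blood causes harm or non-PrP flies are affected.

Question 3. Which results belong in her accuracy table?

The fly assay's own error rates are still unestablished, so it cannot be her final reference. Her first candidate rule should be a climbing slope per vial, with a cutoff from known donors, checked on a separate blinded panel. A donor is presumptively positive when only PrP flies decline faster than with uninfected blood, and shorter survival adds support. Negative heads never reverse this. No effect means "not detected", because early infection or few blood cells weakens the response. She should confirm positives by lymphoid or brainstem immunohistochemistry, examine the remaining donors the same way, and calculate accuracy against those tissue results.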